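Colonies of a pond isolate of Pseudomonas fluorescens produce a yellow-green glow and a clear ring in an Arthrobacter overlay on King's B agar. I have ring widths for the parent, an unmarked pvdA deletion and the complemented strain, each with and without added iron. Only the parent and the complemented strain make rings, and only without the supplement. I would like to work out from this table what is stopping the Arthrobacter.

Begin by generating the table from its causes. Let G equal 1 when pvdA works and L equal 1 when iron is scarce, with each otherwise 0. Pyoverdine output is then roughly P = aGL, where a is the normal yield. Any second product that needs pyoverdine synthesis or signalling follows Q = bGL.

Thus Q = (b/a)P in all six conditions. The two are perfectly confounded, and further replicates cannot reveal which makes the ring. Iron adds no independent evidence, because it acts through the same product GL. Each useful experiment must break that proportionality.

1. Supply P with Q at zero. This is the most decisive test. Pass cell-free supernatant over C18, wash with water, recover the pigment in 70% acetonitrile and remove the solvent. Verify it by HPLC, since Q might co-purify. Apply a dilution series covering your isolate's production level to Arthrobacter on King's B. Include a solvent blank and iron-saturated pigment.

2. Change b/a. Grow the parent in different iron-poor media, such as glucose minimal and casamino acids, and measure pigment and activity. Keep the test agar fixed so that susceptibility does not shift. Check any other ringless mutants for pigment too. High P with no ring indicates that P is not enough.

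3. Separate P from Q physically. Partition cells and supernatant from active cultures with ethyl acetate, keeping the water phase, where P remains. Take a reversed-phase gradient to 100% acetonitrile and hold it, because Q may emerge only then. Test all fractions from both parent and deletion.

4. Remove Q genetically. Knock out plausible sources, such as lipopeptide genes. A narrower ring that persists points to multiple inhibitors.

Q may not exist, and there is too little evidence to say how commonly it does. If natural amounts of P recreate the ring and activity tracks P through purification, name pyoverdine. Inactivation by iron loading then supports sequestration. Your table alone supports only an unidentified inhibitor that depends on pvdA and iron scarcity.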